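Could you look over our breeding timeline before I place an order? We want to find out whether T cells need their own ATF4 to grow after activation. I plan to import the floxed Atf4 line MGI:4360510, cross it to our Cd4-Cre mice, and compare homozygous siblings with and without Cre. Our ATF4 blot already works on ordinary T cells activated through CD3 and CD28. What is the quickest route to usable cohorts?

Hold the order, because your control siblings would probably be ATF4-deficient too. This allele is described as null even without Cre, owing to a cassette that disrupts its first splice donor. You could breed for a year and see no difference. That finding rests on one colony and protein from sensory ganglia, but T cells are probably affected.

First, request DNA, tissue and breeding records from the supplier. Sequence the insertion junctions against wild-type Atf4. Ask whether Cre-free heterozygote matings wean 25% homozygotes, and whether those are underweight, small-eyed or short-lived.

Most importantly, obtain viable splenocytes from several Cre-negative homozygotes and wild-type littermates. Activate the T cells, verify activation with CD69, and run your blot. Divide activated homozygote ATF4 by activated wild-type ATF4, each corrected for background and loading.

If homozygotes fall within the wild-type range and look normal, import them and confirm that Cre removes the protein. Partial expression commits you to wild-type controls throughout. A result near zero rules out T-cell-specific conclusions, so start looking now for a validated alternative allele or a targeted knockdown.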